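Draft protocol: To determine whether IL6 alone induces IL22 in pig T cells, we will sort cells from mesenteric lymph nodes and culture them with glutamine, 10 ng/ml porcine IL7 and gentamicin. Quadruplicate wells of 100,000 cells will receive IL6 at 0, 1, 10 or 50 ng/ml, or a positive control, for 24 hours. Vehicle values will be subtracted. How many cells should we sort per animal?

Comments: The cell budget depends on the layout, and this layout only ever presents the stimulus alongside another active substance. Such a companion can strengthen a response that it cannot start. Subtraction then leaves its help in the result, and replication only makes the wrong estimate more precise.

The companion here is IL7, which synergizes with IL6 in one mouse T cell line while yielding little IL22 alone. Pig cells may differ, but if they don't, the draft will overstate what IL6 can do. Finding out doubles the plate from 20 wells to 40.

1. Sort four million cells per animal, plus a margin for washing losses. If short, sacrifice an IL6 dose and keep both arms.
2. Wash thoroughly before stimulation, and make up all stimuli without IL7.
3. Run all five conditions with no IL7 and with 10 ng/ml.
4. Subtract each arm's own baseline, and compare the IL6 effects within each animal. Finding no difference at 24 hours doesn't exclude later synergy.
5. Count live cells in every well, repeat the calculation per viable cell, and confirm that the positive control still works without IL7.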